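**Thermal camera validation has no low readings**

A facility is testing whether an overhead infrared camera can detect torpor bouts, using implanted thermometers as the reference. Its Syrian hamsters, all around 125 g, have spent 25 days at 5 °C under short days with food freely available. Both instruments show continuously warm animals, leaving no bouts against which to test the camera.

Reduce the food, because freely fed hamsters usually need about three months to hibernate. These animals already meet the prerequisites of three weeks' cold acclimation and a weight of 115–135 g. Once restriction in the cold is approved, remove stored food and give 10 g, 5 g and then 3 g on successive days, continuing at 3 g with unlimited water. Bouts should appear in about ten days, but verify this on the implants, as the evidence is limited. Animals that fail to rewarm can die, so check breathing daily and agree on rescue limits beforehand.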